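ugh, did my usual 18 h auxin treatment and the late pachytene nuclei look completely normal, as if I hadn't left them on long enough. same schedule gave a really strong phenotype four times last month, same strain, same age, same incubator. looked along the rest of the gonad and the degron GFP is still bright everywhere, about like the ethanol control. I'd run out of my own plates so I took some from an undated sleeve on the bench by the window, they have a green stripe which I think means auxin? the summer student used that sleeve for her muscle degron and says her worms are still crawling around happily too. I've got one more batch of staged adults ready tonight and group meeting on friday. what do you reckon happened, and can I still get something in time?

It's almost certainly the plates. Bright GFP means the protein wasn't degraded, and the student's worms point to the same sleeve. Auxin breaks down in light, so an undated stack by the window could easily be dead. The green stripe might also mean something else, such as ethanol controls. Either way, don't use them tonight.

You can still make Friday if you have a day for treatment plus time to image. Best is to borrow recent, dark-stored plates that someone has seen work. Otherwise, make fresh 400 mM IAA in ethanol (70 mg/ml) and spread it onto ordinary seeded plates at your usual dose. For 1 mM, that's 25 µl per 10 ml of agar, diluted just before spreading for even coverage. Let it soak in for an hour or two in the dark, and make ethanol controls alongside.

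Put a few worms on first and check their GFP after one to two hours. If it's clearly fading, move the rest over and start your 18 h. If it stays bright, try another bottle of auxin, and only then suspect TIR1 silencing or a strain mix-up.

Pour a dated batch and pick L4s tonight as a backup. If time runs out, last month's four experiments are plenty for group meeting, and this failed depletion doesn't contradict them.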